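See CD14 on a human liver cell, and you might call it a monocyte and discard it from your analysis. That rule serves well in blood. In liver, however, some true CD8 T cells carry the same surface protein, so you would be throwing away some of your most active T cells.

Embryologists meet something similar when they count retinal ganglion cells by staining for neurofilament-M. In the early chick retina, precursors of the other neuronal classes briefly make that protein too, and the count comes out high. Both labels look exclusive only until you meet the other cells that wear them. Now try a problem from bacteriology.

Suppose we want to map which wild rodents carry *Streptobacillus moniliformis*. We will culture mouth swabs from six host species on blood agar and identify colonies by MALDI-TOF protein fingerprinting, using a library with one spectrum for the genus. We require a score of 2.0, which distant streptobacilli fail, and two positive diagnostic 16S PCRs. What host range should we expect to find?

Ask what these tests have been shown to reject. Distant relatives are our equivalent of blood, the easy setting. Wild rodents, like liver, may hold something else with the same label: a sister species that shares protein peaks and primer sites, and has no library entry to claim it. Its hosts would be credited to *S. moniliformis*, so our range could be too broad.

A *Streptobacillus* with only about 89% genome identity can indeed score 2.0 or more and pass both PCRs. Together, those results establish only the genus. The evidence is thin and laboratories' results are mixed, so check your own isolates. Record "*Streptobacillus* sp.", then build a tree from *groEL*, *recA* and *gyrB* with type strains and confirmed isolates. Name only those inside the species cluster, and settle doubtful ones by average nucleotide identity to the type strain, where the boundary is 95–96%.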